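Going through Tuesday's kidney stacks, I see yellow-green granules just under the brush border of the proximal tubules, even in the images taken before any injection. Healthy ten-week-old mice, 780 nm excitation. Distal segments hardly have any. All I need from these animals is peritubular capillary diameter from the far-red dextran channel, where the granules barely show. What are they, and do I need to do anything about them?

They are almost certainly autofluorescent lysosomes, a normal feature of healthy proximal tubules, and you don't need to do anything about them. Proximal cells take up filtered protein through a very active apical endocytic system, and fluorescent material, including lipofuscin-like pigment, collects in their lysosomes. It excites well at 780 nm. Distal segments do much less of this uptake, and the granules' presence before injection rules out your dextran as the source.

Go ahead and measure capillary diameters from the far-red channel alone. The granules lie inside the epithelium, away from the capillary lumen, so faint bleed-through shouldn't shift the vessel edges. Manual measurements or line profiles drawn perpendicular to the vessel need no correction. If you segment automatically, run the same threshold on a pre-injection stack taken at matching settings, and remove any specks it picks up with a minimum object size filter.

Keep the yellow-green channel, since it gives you a free marker for proximal tubules if you later want to group capillaries by neighbouring segment.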